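Anyone surveying dairy farms would assume that when feed mill invoices and farmers name the same herds as antimicrobial users, the count is sound. But I read that premixes sold by veterinarians bypass mills, and farmers omit them too. It takes veterinary records to reveal the missing herds.

Fly genetics has something similar. RNA interference and somatic CRISPR can both sicken flies although inherited loss of the gene leaves them normal, possibly because different artifacts produce the same vague illness. In each case the confirming test is open to the same mistake.

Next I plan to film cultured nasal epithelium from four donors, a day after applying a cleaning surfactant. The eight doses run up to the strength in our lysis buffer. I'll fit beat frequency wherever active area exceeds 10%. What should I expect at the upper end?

My check isn't independent either, so it could approve the very error it should catch. Frequency and area are my invoices and interviews, and flickering pixels are as unspecific as sick flies. Unlike the herd count, though, my numbers might run high. Largely dead bronchial cultures can show rebounding activity, perhaps from debris. If nasal cultures do too, I'd underestimate toxicity.

I can't let area alone certify frequency. My equivalent of veterinary records will be resazurin, lactate dehydrogenase release and resistance on the filmed inserts. I'll check a tentative 50% viability cutoff against pilot histology, then lock it. Inserts below it with corroborating damage leave both fits, and plotting their video values against viability should show whether my suspicion holds.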